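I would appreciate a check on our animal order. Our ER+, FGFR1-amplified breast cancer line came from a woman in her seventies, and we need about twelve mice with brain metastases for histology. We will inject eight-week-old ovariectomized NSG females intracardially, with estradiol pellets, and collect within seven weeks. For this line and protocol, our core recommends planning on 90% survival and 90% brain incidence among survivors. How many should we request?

Most people would divide the target by the core's survival and incidence rates, and that is right here. The calculation is 12/(0.9 × 0.9), which rounds up to 15 mice.

Borrowed rates become misleading when experience with young animals is used to predict what happens without estradiol in mice over a year old. Such hosts can develop considerable brain and systemic disease even without ovaries, and many die of age-related causes. Your recipients are eight weeks old and supplemented, just as the core's figures assume. The donor's age does not change that match, so you need no aged pilot or allowance for deaths from old age.

Fifteen gives about twelve affected survivors on average. If twelve is a firm minimum, order 18, which puts the binomial chance of reaching it above 90%. Follow the normal weekly head and body imaging, since supplemented mice develop extracranial tumors too. Keep your usual humane endpoints and checks for estradiol-related urinary problems, and confirm the brain lesions in sections.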